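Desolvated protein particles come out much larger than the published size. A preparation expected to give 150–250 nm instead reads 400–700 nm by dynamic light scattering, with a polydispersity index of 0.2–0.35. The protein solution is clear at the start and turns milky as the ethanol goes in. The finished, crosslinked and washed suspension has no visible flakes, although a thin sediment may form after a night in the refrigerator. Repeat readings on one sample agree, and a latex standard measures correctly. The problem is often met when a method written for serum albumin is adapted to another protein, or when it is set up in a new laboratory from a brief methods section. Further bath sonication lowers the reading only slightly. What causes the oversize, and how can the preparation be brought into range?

The likeliest cause is too little charge repulsion during desolvation, because the pH is too near the protein's isoelectric point or there is too much salt. Albumin conditions often transfer poorly, and brief methods may omit both details. Desalt the protein into water or at most 10 mM NaCl, and set the pH at least two units from its isoelectric point, typically pH 8 to 9 for acidic proteins.

Next comes excessive protein concentration or poor mixing. Halve the concentration and pump ethanol in at 0.5 to 1 mL/min with brisk stirring, stopping soon after the turbidity levels off. The third possibility is that good particles fuse during crosslinking or pelleting, which sonication cannot undo. In that case, crosslink a more dilute suspension and use the gentlest spin that recovers it.

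Check when the crosslinker goes in, too. DTSSP present during desolvation can enlarge particles as its dose rises, probably by bridging the crowded proteins. This may not hold for every protein or crosslinker, so if yours goes in early, compare a batch desolvated without it, pelleted, redispersed and crosslinked in amine-free buffer. Measure recovery, since unfixed particles may redissolve.

To distinguish these, measure size after desolvation, after crosslinking and after washing. Dilute the first sample in matching ethanol and water so it does not dissolve, and enter that mixture's viscosity, since using water's value can inflate the diameter twofold or more. If it is already large with no crosslinker present, screen three pH values at two protein concentrations. Otherwise, fix the step where the jump appears.

If the screen falls short, try acetone as the desolvating agent. A few minutes at 1,000 to 2,000 g can also remove the largest particles, at some cost in yield.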